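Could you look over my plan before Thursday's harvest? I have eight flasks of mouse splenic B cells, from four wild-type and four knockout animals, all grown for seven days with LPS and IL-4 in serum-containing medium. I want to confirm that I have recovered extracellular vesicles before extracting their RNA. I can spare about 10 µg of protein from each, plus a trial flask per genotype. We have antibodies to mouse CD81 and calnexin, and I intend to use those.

Go ahead with CD81. It is a poor choice when these cells spend seven days in IL-4 alone, because their vesicles then blot reliably for CD9 but not for CD81 or CD63. All your flasks received LPS, which gives a strong vesicle CD81 signal with or without IL-4, so you have no need to buy another antibody.

1. Remove cells and debris with successive spins at 250 × g for 5 minutes, 2,000 × g for 15 minutes and 10,000 × g for 30 minutes, keeping the supernatant each time. Collect the vesicles at 118,000 × g for 70 minutes.
2. Take an equal volume of complete medium that has never held cells through the same spins. This shows whether the serum contributes any signal.
3. Try the antibody on the trial preparation from each genotype. Testing each experimental group is routine, and it confirms that your load gives a clear band before you commit the real samples.
4. Put about 10 µg of each preparation into non-reducing SDS buffer, since many tetraspanin antibodies need intact disulfide bonds. Run the medium control and a B-cell lysate on the same gel.
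5. After transfer, stain with Ponceau to check loading, and cut the membrane near 50 kDa. Probe the bottom for CD81, in the low-to-mid 20 kDa range, and the top for calnexin, at about 90 kDa.
6. Pass a preparation if CD81 stands clearly above the medium control and calnexin is undetectable. The lysate must show calnexin for that absence to count. Calnexin in a vesicle lane suggests cell debris.
7. If CD81 is missing, check a known positive sample. If that works and loading was adequate, treat the preparation as failed.

These are conventional checks of identity and cleanliness, so assess the extracted RNA separately as you normally would.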